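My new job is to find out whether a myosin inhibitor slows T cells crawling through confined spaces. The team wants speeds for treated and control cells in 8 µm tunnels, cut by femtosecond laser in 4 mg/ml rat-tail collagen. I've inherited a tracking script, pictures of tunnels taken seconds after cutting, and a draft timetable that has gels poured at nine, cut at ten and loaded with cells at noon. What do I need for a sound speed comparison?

Above all, I need tunnels that still exist when the cells arrive. Hour-old collagen closes as the laser's bubbles collapse, so I could end up timing cells squeezing through matrix. Those immediate pictures may just show gas. I'll hold every gel hydrated for about 24 hours before cutting, wait out the bubbles, and load cells only where 0.5 µm beads pass through. Support for that interval is only qualitative. Less might do, but I'd first need to see reliable bead passage in younger gels cut the same way.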